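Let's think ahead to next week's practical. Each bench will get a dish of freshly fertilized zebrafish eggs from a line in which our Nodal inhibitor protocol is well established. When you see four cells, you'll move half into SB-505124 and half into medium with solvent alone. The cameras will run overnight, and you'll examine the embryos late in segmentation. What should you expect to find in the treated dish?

You should expect embryos that look like Nodal mutants. Now, if you've worked with medaka, that 4-cell start may make you nervous. Medaka embryos can disintegrate when a Nodal inhibitor is added before the blastula stage. With them, or with a similar fish for which nobody had worked out a protocol, I would have you wait a few hours.

But look at what's in your dish. These are zebrafish, and dosing during cleavage is the established way to reproduce the mutant phenotype in them. The timing an embryo tolerates can differ between species, so trouble in medaka gives us no reason to abandon a schedule that works in our own fish.

Begin with the controls, and find two separate eyes and a neat row of somites. Then turn to their treated siblings. You'll be looking for lost somites, a badly malformed central nervous system and, in many embryos, a single central eye. Cleavage moves quickly, so have your solutions ready and make the transfer as soon as you count four cells.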